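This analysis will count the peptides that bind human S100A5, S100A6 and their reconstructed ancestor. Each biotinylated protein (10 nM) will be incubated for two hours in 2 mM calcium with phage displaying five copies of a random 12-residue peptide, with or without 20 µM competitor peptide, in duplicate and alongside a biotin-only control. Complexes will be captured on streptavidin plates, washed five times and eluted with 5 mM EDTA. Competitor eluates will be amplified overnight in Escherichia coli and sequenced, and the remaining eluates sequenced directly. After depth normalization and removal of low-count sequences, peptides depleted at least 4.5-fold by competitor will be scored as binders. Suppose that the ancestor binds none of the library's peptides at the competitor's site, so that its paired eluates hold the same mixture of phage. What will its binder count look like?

I start with two eluates holding the same mixture of phage, presumably background stickers and clones binding elsewhere on the protein. Whatever was lost during capture, washing and elution was lost equally, so the true ratio for every peptide is one.

From there the paths diverge. The no-competitor phage go straight to sequencing, where a particle counts if its DNA is readable. The competitor phage must first infect E. coli and multiply overnight. Damaged particles and those that fail to infect are left behind, so rare clones can vanish by chance. The survivors then grow at rates that depend on how their peptide affects secretion, assembly and infection, and on any mutations elsewhere in the phage. A clone needs only a 4.5-fold shortfall relative to the pool to be scored. Over roughly 15 to 20 population doublings, that takes a growth deficit of only around 10 to 15%, which is quite plausible. Fast growers also take up reads and push everyone else's frequency down.

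Next I ask whether the analysis removes this. Depth normalization corrects totals but leaves the distorted proportions. The count filter reduces sampling noise, but an abundant slow grower passes it. Duplicates will reproduce the same growth differences. The biotin-only control identifies plate binders, and could expose the artefact if it were split and processed both ways, but sequenced directly it says nothing about growth.

So I expect a substantial, spurious binder count for the ancestor, although its true count is zero. The exact number depends on pool diversity and growth bias, but it could rival the counts for S100A5 and S100A6, which will carry the same artefact, and make the ancestor look promiscuous. I would sequence both eluates directly, or amplify both identically. Splitting one eluate into amplified and unamplified halves and applying the 4.5-fold rule would show how many false binders the present design creates.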